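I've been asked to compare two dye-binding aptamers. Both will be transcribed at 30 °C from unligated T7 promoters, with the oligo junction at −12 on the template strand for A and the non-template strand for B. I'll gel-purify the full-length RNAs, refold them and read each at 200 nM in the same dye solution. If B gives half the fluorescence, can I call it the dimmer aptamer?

Truncated transcripts would be the obvious worry, but the gel removes them.

What catches my eye is that the promoters are broken on opposite strands, and an enzyme needn't tolerate both breaks equally. That could mislead me if signal depended on how quickly RNA accumulated, as it would in a live transcription reaction.

At −12, a template nick leaves T7 transcription near the intact rate, while a non-template nick roughly halves it. So B may well yield less RNA. But I'm reading both at 200 nM, which erases any difference in production. I'll use the templates as they are, and half the fluorescence will mean that B is dimmer under these conditions.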